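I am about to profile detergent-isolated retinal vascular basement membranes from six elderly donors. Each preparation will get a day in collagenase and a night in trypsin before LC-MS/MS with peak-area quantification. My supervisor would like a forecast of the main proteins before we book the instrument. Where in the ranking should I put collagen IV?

Put it among the leading components, and analyze the whole digest, because discarding the collagenase supernatant discards released collagen IV. It is tempting to predict that collagenase will leave only a minor hit, but in these membranes the chains together give roughly an eighth to a fifth of matrix signal, though not necessarily the largest share. That figure may still understate the true collagen content. Run pilot replicates, divide the summed collagen IV area by the area of all matrix proteins, and use that share and the pilot's chain ratio as your baseline.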